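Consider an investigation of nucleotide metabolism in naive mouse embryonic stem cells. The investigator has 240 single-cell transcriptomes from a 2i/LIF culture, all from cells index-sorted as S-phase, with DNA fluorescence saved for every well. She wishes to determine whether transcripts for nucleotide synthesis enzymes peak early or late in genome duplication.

The telling detail is that these cells, all in S-phase, are unlike the human tumors behind Seurat's markers. Default scoring can call most of them G1, its fallback for two negative scores. Zero-centered scores would yield about a quarter, but coarse control matching does not ensure centering. The sparse S and G2/M calls tend to mark early and late S, respectively. Exact proportions remain uncertain, so she should compare labels with fluorescence and retain the supposed G1 cells.

Fluorescence provides a provisional order. Finer staging requires paired DNA and RNA from new cells, since progression markers seldom carry over between systems. DNA counts in 40–80 kb bins are corrected against G1 controls and classified by a two-state hidden Markov model. Each cell's score is its percentage of replicated bins, excluding X, abnormal chromosomes and blacklisted regions. For cells scoring 10–90%, generalized additive models relate log expression to score. Markers must pass a 0.05 false discovery rate and reach 1 TPM in at least 20% of cells. Their diffusion map should follow replication, with Plk1 increasing in independent data.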